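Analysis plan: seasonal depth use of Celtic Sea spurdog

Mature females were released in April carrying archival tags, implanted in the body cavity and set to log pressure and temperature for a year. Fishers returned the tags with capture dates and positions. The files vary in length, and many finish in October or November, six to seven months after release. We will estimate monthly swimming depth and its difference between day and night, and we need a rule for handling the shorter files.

Records ending on a reported capture date will be treated as ordinary recaptures. Endings at six to seven months would deserve suspicion if the sharks had towed tags from plates wired through dorsal muscle alone. Such wires can travel out of the tissue, and the remedy is to anchor the front one in the cartilage under the first dorsal spine. Our loggers lay inside the body cavity, with no wires or drag, so that mechanism cannot apply.

We will therefore follow the normal procedure. Each file will be cut at capture, checking the fisher's date against the final ascent. We will remove the recovery period after surgery and any sensor faults, then calculate median day and night depths for every shark and date. A mixed model will include month, light period and their interaction, with a random effect for shark and allowance for serial correlation.

Short files will contribute to the months they cover. We will report how many animals support each monthly estimate, since winter values will be less certain.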